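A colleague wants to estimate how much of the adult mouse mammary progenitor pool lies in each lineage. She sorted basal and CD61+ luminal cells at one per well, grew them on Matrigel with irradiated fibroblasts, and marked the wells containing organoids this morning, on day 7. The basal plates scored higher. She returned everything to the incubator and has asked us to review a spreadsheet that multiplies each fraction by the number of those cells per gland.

The multiplication is sound, but the fractions measure how often a clone grows large enough to see. Luminal clones tend to be small, so inspection can miss about half of them while catching most basal ones. Her totals could therefore put most progenitors in the wrong lineage.

While the cultures are alive, she should harvest each well separately, including those she left unmarked. After dispase and trypsin, each harvest goes into adherent culture with irradiated fibroblasts, colony medium containing serum and EGF, and 10 µM Y-27632, at 5% oxygen. Small and invisible clones go in whole, and large ones are diluted. She can count epithelial colonies 6–7 days later.

The spreadsheet should use wells yielding colonies divided by wells assayed. Output per clone, which is colonies divided by the fraction plated, belongs in its own table with medians and distributions.

Simply doubling the luminal figure would be unsafe, since that factor rests on limited evidence. Culture may also awaken latent potential, so totals meant to describe pre-existing activity need colony assays on freshly sorted cells too.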